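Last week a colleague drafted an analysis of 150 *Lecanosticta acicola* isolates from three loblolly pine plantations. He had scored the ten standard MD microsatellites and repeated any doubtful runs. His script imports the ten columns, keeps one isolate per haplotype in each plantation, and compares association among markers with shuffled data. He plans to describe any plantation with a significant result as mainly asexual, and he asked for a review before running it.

The script needs one important change at the import step, because these ten markers amount to no more than eight independent loci. The reference assembly places MD11 within MD1 and shows a 66-nucleotide overlap between MD6 and MD10. Sex will hardly ever separate either pair, yet the shuffling does so freely. A randomly mating population could thus be labeled asexual. His clone correction leaves this bias in place, and collecting more isolates would make a false rejection more likely.

The likely size follows from the statistic, r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), which sums over locus pairs using distances between isolates. Among L equally variable markers, m perfectly redundant pairs add approximately m / [L(L−1)/2]. Here that comes to around 0.04, or less if the partners are imperfectly associated.

I recommend revising the script in this order.

1. Select one of MD1 and MD11 and one of MD6 and MD10, alongside the remaining six. Decide on scoring reliability first, completeness second and diversity last.
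2. Rebuild the haplotypes from these eight markers, since isolates that differed only at a discarded marker will now match.
3. Verify that the genotype accumulation curve levels off, and then clone-correct within plantations.
4. For each plantation, run poppr's `ia` with 999 permutations on the complete and corrected data. Present the corrected analysis as primary.
5. Rerun everything with the opposite member of each pair, expecting the same conclusion. If significance appears only with both partners present, redundancy is the likely explanation.
6. Where association remains, test within lineages if sample sizes allow, because mixed lineages and recent admixture also produce it. Confirm any ancestry claims with genome-wide SNPs.

The overlaps come from a single assembly, and the inflation is predicted rather than measured. Earlier work with this panel may therefore still stand. Comparing his eight-marker and ten-marker results will show how much it matters in these plantations.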